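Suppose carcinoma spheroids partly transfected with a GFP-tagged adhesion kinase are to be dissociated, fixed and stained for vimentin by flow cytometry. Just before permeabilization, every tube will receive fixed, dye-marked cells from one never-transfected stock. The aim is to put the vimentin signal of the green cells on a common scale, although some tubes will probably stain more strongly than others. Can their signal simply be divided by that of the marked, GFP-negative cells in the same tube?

Begin with what produces a reading.

1. A cell's fluorescence combines background with signal from bound antibody. Write the mean for a population as F = b + kV, where b is background, V is mean vimentin content and k is the staining and detection factor for that tube. This is the assumed step: the response is taken to be linear, with the same k for both populations.

2. Estimate b for each population from an aliquot without primary antibody, and subtract it. The corrected signal is S = kV.

3. Within one tube, S(green) = kV(green) and S(reference) = kV(reference).

4. Divide the first by the second. The factor k cancels, leaving R = V(green)/V(reference).

5. Ask whether the experiment can move the denominator. Write V(reference) = V₀ + c, where V₀ is the undisturbed content and c is any change the experiment causes. Then R = V(green)/(V₀ + c), and a change in c could be mistaken for a change in the green cells.

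6. That danger is real when the reference consists of negative cells from the transfected spheroid itself. In SCC38 and SCC42B spheroids transiently expressing GFP-FAK, those cells change too, including in their mesenchymal markers. Measuring the construct's effect there requires separate reporter-only cultures.

7. Here the marked cells were never transfected, and both populations are fixed before they meet. The reference can neither have expressed the kinase nor have reacted to an expressing cell. Therefore c = 0 and R = V(green)/V₀.

8. Every tube draws on the same stock, so V₀ is common to all of them. For any two tubes, R₁/R₂ equals the ratio of vimentin content in their green cells.

The proposed division gives the common scale that is wanted. Gate the reference on its dye, subtract background and report R for each tube.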